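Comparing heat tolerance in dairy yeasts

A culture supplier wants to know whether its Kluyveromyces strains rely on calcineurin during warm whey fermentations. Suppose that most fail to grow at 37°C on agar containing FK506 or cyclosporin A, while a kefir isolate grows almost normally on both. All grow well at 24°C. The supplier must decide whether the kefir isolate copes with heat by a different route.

A drug response reflects both the need for a target and how completely that target is inhibited. FK506 works through FKBP12 and cyclosporin A through cyclophilin A, yet limited uptake, efflux or scarce partner protein could weaken both in one isolate. Neither their agreement nor their potency in relatives excludes this. Expect deletion to be more damaging, and test it as follows.

1. Obtain two independent calcineurin deletion mutants in every background. Complement at the native locus if possible, since an ectopic copy may rescue only some traits.
2. Spot fivefold dilutions of parents and mutants on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Incubate at 24°C and 37°C for 48 hours.
3. Estimate dependence from each untreated mutant and its untreated parent. A loss of n spots is about 5^n-fold. Discount any defect already present at 24°C.
4. Set the untreated mutant beside the treated parent. A sicker mutant suggests incomplete inhibition. A drug that harms the mutant further may have other targets, a particular concern with FK506.
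5. Compare mutants across backgrounds, because real differences in dependence can accompany incomplete inhibition.
6. Shift the warm plates to 24°C for another 48 hours. Regrowth indicates arrest, and its absence suggests death.
7. Record triplicate shaken liquid growth curves at both temperatures for up to 96 hours.

The last step matters especially for a yeast destined for a tank. A mutant that outgrows its counterparts on agar may be just as impaired as they are in broth, so plates can understate dependence even after deletion.

These cautions rest on limited, qualitative evidence, and the cause of the drug shortfall is unsettled. Each new species needs its own comparison. In sensitive strains, drugs can approximate deletion well, and where off-target toxicity dominates they can overstate dependence.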